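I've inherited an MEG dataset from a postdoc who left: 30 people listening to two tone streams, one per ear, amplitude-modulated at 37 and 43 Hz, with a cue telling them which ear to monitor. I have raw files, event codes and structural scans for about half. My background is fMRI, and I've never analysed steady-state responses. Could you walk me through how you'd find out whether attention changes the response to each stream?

Each stream drives a response at its own modulation rate, so you compare 37 Hz amplitude when that stream is attended versus ignored, and likewise for 43 Hz. In MNE-Python, I'd do this:

- Decode the events, checking whether rates swapped ears and whether listeners performed the task.
- Remove bad channels, apply your system's noise correction, and remove blinks and heartbeat with ICA.
- Epoch the stimulation, dropping the first 500 ms. Use whole-second lengths so both tags fall on FFT bins, and equalise trial counts.
- Average trials within each condition, then take the FFT. This requires consistent modulation phase, so realign first if it varied.
- Confirm both peaks stand above neighbouring bins, then select sensors over each auditory cortex with conditions pooled, much like an orthogonal ROI contrast.
- Enter log amplitudes into a repeated-measures ANOVA with attention, stream and hemisphere as factors.

Expect any enhancement to be modest, and possibly clearest opposite the stimulated ear. If rates never swapped, ear and frequency are confounded, but the attention contrast remains valid. Repeat the analysis without target and button-press periods.

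Make sensors your primary analysis for all 30. For anatomy, use two dipoles or minimum norm, with a template fitted to head shape where scans are missing. Standard beamformers can cancel the correlated responses from the two auditory cortices.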